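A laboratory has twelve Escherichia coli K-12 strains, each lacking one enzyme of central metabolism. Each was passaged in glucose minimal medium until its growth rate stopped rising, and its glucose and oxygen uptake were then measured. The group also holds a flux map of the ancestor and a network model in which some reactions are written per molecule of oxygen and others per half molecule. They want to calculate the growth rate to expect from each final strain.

The calculation follows from how the cultures came to be.

1. During balanced growth, each internal metabolite is made as fast as it is used. With stoichiometric matrix S and fluxes v, this gives Sv = 0.

2. Measured uptake and reaction irreversibility supply bounds, lᵢ ≤ vᵢ ≤ uᵢ. A deletion adds vₖ = 0 for each reaction it disables.

3. Many flux vectors satisfy these conditions, so we need a rule for choosing. A newly made mutant is often assumed to remain near its ancestor's fluxes w, which suggests minimizing Σ|vᵢ − wᵢ|. But multiplying reaction i's coefficients by a positive θ turns its term into |vᵢ − wᵢ|/θ, and a squared term is divided by θ². Identical chemistry can then give different predictions. For such a mutant, we would compare metabolite turnovers, Σᵢ max(Sₘᵢ, 0)vᵢ, where the factor cancels.

4. These strains, though, were passaged until growth stopped improving. Selection has pushed them toward the fastest growth available, and there is no reason to tie them to the ancestor. The appropriate rule is standard flux balance analysis: maximize the biomass flux subject to steps 1 and 2.

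5. Now consider the oxygen conventions. Rescaling a reaction leaves its contribution to every balance intact, because (θSₘᵢ)(vᵢ/θ) = Sₘᵢvᵢ. With its bounds also divided by θ, every feasible state has a counterpart with the same biomass flux. The maximum is therefore identical, and no correction is needed.

6. For each strain, enter its own uptake limits, close its disabled reactions and solve the linear program. The optimal biomass flux is the expected growth rate.

7. Compare that value with the strain's growth curve. The prediction is a ceiling within the model, and evolution can stall below it. A gap may also reveal a wrong maintenance cost or network error, but it cannot come from writing oxygen in halves.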